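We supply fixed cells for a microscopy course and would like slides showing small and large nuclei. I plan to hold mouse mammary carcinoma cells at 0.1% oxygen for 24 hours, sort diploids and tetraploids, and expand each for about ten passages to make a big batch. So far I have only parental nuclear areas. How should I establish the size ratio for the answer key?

Normally you would use the sorted diploids as the small standard, but sorting does not undo their hypoxia. Their nuclei may enlarge during expansion until your two slides look alike. Make the small standard from never-exposed diploids grown for the same number of passages.

Sort both ploidies from treated and untreated cultures, using a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. Measure those four and the parental cells after sorting, every few passages, and in the batch you fix.

Score nuclei as log2(area / median of the small standard) and plot them in shared bins. Put each median ratio in the key, along with the percentage above the standard's 95th percentile. Twice the volume at the same shape means roughly 1.6 times the area.

Such drift is known only from one human line, so check whether your exposed diploids rise while the standard stays level. Confirm DNA content, starting purity, and repeatability across sorts, because stray tetraploids could also take over a flask.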